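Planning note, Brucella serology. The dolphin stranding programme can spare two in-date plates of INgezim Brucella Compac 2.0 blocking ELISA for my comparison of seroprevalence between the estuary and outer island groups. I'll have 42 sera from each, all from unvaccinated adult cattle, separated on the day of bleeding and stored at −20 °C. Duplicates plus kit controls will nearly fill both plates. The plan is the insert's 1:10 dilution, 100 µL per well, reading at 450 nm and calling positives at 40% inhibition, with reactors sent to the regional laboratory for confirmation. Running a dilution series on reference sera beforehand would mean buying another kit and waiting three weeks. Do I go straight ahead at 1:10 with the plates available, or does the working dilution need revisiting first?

The dolphin connection might make us hesitate, because a dilution established for livestock need not suit cetacean serum. But only the plates come from that programme. This is a multispecies kit whose intended uses include cattle, and we are testing cattle at the insert's dilution.

Could the sera have changed on the way to the well? They were separated on the day of bleeding, which limits haemolysis and spoilage, and antibodies keep well at −20 °C. Once diluted and added, any antibody to Brucella lipopolysaccharide occupies the antigen and blocks the kit's labelled monoclonal. A very strong serum simply blocks more completely, so we have no reason to fear a prozone. A very weak one might fall short of 40% inhibition, but that threshold belongs with the stated dilution, and changing the dilution would leave us without a validated cutoff.

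We should also ask what else could block. Antibody from S19 vaccination could, but these animals are unvaccinated. Antibody to organisms such as Yersinia enterocolitica O:9 remains possible, though titrating reference sera would not remove that limitation, and reactors are already going to the regional laboratory for further assessment.

At the reader, inactive conjugate would give pale wells resembling inhibition. The plates are in date, however, and the kit controls would expose that failure. Our 84 sera in duplicate take 168 of the 192 wells, leaving enough for controls on both plates. Finally, the readings become a comparison between groups. With 42 sera each, it would be natural to give each group its own plate, and any plate difference affecting borderline calls could then look like a difference between sites. Avoiding that costs nothing.

We can go ahead at 1:10 with high confidence, without buying another kit or waiting three weeks. Put 21 estuary and 21 island sera on each plate.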